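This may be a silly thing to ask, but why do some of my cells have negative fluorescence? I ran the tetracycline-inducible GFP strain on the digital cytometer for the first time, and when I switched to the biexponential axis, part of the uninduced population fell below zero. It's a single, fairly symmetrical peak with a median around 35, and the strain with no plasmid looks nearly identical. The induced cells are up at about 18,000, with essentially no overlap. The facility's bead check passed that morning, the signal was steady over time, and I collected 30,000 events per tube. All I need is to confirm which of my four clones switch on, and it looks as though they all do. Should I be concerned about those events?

No, those events are normal, and with induced cells at about 18,000 and essentially no overlap, you can call all four clones switched on.

A digital cytometer continually estimates the background signal and subtracts it from each event. A cell with almost no fluorescence has a true signal close to zero, so random optical and electronic noise leaves some measurements a little above zero and some a little below. When the spread is wider than the median, which is only 35 here, part of the peak lands on the negative side. A log axis cannot show those values and piles them against its edge, so switching to biexponential simply revealed them.

Your strain with no plasmid confirms this, because it gives the same peak without any GFP. It also tells you that the uninduced cells have little or no detectable leak at these settings.

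When you write it up:

- Keep the negative events, since gating them out would push the uninduced median upwards.
- Use the same biexponential scaling for every sample, and overlay the plasmid-free, uninduced and induced histograms for each clone.
- Report medians, because geometric means cannot properly handle zero or negative values.
- If you want a percentage of cells switched on, set a gate at about the 99.9th percentile of the plasmid-free control and apply it to every tube.
- Avoid quoting a precise fold induction, since dividing by 35 mostly means dividing by background.

There is no need to repeat the run. Make glycerol stocks and carry on with whichever clone grows well and gives a single, tight induced peak.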